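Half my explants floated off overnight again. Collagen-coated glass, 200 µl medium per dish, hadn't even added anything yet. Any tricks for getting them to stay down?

Most likely there's too much liquid over them before they've attached. Even 200 µl can lift an explant if it sits as a deep drop or in a small well. Position the tissue with the basilar membrane down and hair cells up, then draw off medium until only a thin film covers it, so surface tension holds it against the glass. Leave it for an hour or two in a well-humidified incubator, then add warm medium slowly from the edge, keeping it shallow overnight. Sit the dishes in a larger one with some sterile water so they don't dry out, and keep them away from the incubator door.

If they still lift, suspect the coating, since a thin collagen film grips glass poorly. Use a fresh collagen gel, or switch to Cell-Tak, applied fresh and rinsed before plating. Polyornithine followed by laminin also works well. Trim off leftover tissue that makes the explant curl, and lay it down in the right place first time, because dragging it scrapes the coating.

For the next prep, use low volume throughout and put half on your current collagen and half on Cell-Tak, which will show whether the coating matters. If neither holds, grow them on membrane inserts with medium underneath and just a film on top.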